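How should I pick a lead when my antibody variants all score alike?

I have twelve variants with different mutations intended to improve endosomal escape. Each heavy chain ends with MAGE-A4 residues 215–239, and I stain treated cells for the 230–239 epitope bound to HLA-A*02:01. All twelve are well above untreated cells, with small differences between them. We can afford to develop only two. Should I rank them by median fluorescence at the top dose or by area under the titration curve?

Neither ranking is trustworthy until you change the tag. It terminates at 239, the epitope's own C-terminus, which lets it occupy HLA on the outside of the cell. Every variant can earn that signal regardless of escape, so it may be burying the differences you want. Subtracting a large background would leave you ranking a small, noisy remainder.

Carry the native sequence on for another 13–16 residues, to 252–255, and leave the upstream flank alone. The proteasome must then finish the epitope, which ties staining to cytosolic entry. Don't economize with two or three residues, since tails shorter than about seven tend to lose real presentation too.

Those lengths are established for only one epitope and antibody platform, so try several on one variant first. At about 4 µM, you want no staining after 3 hours at 4 °C and strong staining after 18 hours at 37 °C. Confirm that the signal depends on escape, receptor expression, and TAP. Then put the winning tag on all twelve, repeat the titrations, and choose your leads from those curves.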